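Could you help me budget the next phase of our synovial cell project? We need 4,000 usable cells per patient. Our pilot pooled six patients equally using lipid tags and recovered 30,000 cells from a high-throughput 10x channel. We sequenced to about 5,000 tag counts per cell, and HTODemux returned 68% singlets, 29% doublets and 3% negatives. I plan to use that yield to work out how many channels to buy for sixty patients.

Recheck that yield before buying anything. Your chip should produce about 0.4% doublets per thousand cells, or 12%. Multiplying by 1 − Σp², with each patient's share p equal to one sixth, predicts 10% detectable doublets. Your 29% is suspicious because HTODemux can misclassify good singlets when tags are sequenced this deeply.

First, reassign the pilot with CellBouncer's demux_tags or deMULTIplex2, before changing loading or staining. Score precision and recall against the consensus of several genotype demultiplexers, looking especially for rejected cells with just one genotype.

Next, test depth directly, since support for this effect is still slim. Run both callers on fixed barcodes using all tag reads and triplicate subsamples at several fractions from 0.1% to 50%. Look for doublets rising past 10% with depth.

Do not simply choose whichever software returns most singlets. Both hashSolo and hashedDrops with a lowered threshold can admit true doublets, while default hashedDrops can leave good cells unassigned.

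Finally, budget from the validated yield per patient. With 10% called doublets and few negatives, ten channels could meet your target, before allowing for uneven pooling.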